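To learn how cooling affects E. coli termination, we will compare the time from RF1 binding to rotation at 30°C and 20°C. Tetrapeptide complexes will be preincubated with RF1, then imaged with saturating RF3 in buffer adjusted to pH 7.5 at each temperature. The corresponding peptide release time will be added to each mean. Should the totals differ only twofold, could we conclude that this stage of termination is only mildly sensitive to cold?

A shift in buffer pH is the familiar hazard of temperature comparisons, and the separate adjustments dispose of it. My concern is that the reaction gets under way before observation starts. What is then recorded is mostly recurrence, which says nothing about steps confined to the opening round. A treatment could act strongly on such a step and still appear nearly harmless.

Preincubation releases the peptides, so the bindings being timed will be RF1 returning to emptied ribosomes. The warm total will be close in absolute terms, but the cool one will be roughly ten times too short, concealing the very sensitivity being sought.

The unequal error is a known property of this system, though its physical origin is not understood. Freshly terminated ribosomes must undergo an RF3-independent activation before rotating, and those that rebind RF1 have no such wait. For very short peptides, activation takes under 1 s at 30°C but about 30 s at 20°C, a change of nearly fortyfold. Peptide release, at about 0.5 s, cannot make up the difference.

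I would not accept the conclusion from this design. Please drop the preincubation and deliver RF1 and RF3 to intact peptidyl-tRNA complexes during imaging, checking the temperature at the sample. At 20°C, record for six minutes at 10 frames per second with dye lifetimes near 300 s, and base the comparison on first bindings alone.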